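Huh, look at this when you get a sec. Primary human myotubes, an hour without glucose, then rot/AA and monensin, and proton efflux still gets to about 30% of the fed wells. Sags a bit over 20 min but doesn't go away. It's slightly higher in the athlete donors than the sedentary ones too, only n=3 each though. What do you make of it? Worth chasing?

My bet is glycogen, and yes, it's worth a plate or two. Myotubes can retain plenty after an hour without glucose, and blocking respiration while monensin drives ATP demand is just what would mobilize it. Rot/AA should have removed respiratory CO2, and the sag would fit a shrinking store.

One alternative is leftover glucose, since a few percent carried over from the culture medium can support real flux, so wash three times and change the medium again just before reading. Another is background, since sugar-free cells can keep a floor of acidification after these drugs that may not be glycolysis. Its source is uncertain, though monensin does move protons directly. Check your cell-free wells for drift or an injection pH mismatch, but they won't reveal a floor that needs cells.

I'd repeat it with and without a glycogen phosphorylase inhibitor, such as CP-91149, trying roughly 10 to 50 µM from the start of starvation. Include fed wells with inhibitor to check toxicity, and record for 60 to 90 minutes. In parallel wells, measure glycogen just before injection and at the end, along with medium lactate. Use glutamine and omit pyruvate, which can become lactate without net acidification. If glycogen falls, lactate appears and the inhibitor blunts both, you have your answer. Lactate without glycogen loss points to carryover, while acid exceeding lactate over the same interval suggests background. If the inhibitor is ambiguous, deplete glycogen with a longer starvation, checking viability. Don't rely on 2-DG to distinguish the sources, because it can suppress glycolysis from either glycogen or glucose.

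The athlete difference is plausible, since myotubes retain some donor traits, but a slight gap at three per group could easily reflect differentiation. Compare absolute rates as well as percentages of fed, and check fusion index or myosin heavy chain. Total protons released above background will tell you more about store size than the peak, with about two expected per glucosyl unit. Count only the acid matched by lactate, or a floor could inflate your estimate.

If the gap survives that and two more independent differentiations, use the donor variation to size a proper comparison. Save a frozen, PBS-washed sister plate from each run, so you can ask whether athlete cells store more glycogen or just mobilize it faster.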